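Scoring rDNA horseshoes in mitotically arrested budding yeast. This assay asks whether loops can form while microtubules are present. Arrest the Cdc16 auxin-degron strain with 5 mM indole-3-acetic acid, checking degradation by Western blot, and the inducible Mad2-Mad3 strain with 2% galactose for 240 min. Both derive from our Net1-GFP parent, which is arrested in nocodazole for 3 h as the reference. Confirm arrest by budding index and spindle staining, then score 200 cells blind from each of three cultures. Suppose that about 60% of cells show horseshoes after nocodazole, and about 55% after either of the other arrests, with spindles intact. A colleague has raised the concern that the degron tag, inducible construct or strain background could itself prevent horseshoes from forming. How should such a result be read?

Let's put the three numbers side by side: about 60% with microtubules depolymerized, and about 55% in each of two arrests with spindles intact. We are asking whether horseshoes can form with microtubules present, so what matters is that they appear in large numbers in those last two groups.

Now we take our colleague's concern. If the degron tag, the inducible construct or the background prevented horseshoes, we would see few or none in the affected strain. That would have been a real ambiguity had the result been negative. Here both strains make horseshoes at nearly the reference frequency, and both come from the same Net1-GFP parent. Any inhibition is evidently far too small to change our answer.

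Could we have the opposite problem, with auxin or galactose producing horseshoes artificially? The two arrests use different media and different triggers, one removing an APC/C subunit and the other imposing checkpoint signalling. We would need two separate artefacts that happen to reproduce the nocodazole frequency, which is far less plausible than a shared response to mitotic arrest. Budding index and spindle staining also confirm that we are scoring the intended state.

We can therefore read the result as it stands: rDNA horseshoes form in mitotically arrested cells with intact spindles, and microtubule depolymerization is not required. We should not make much of the five-point gap, which is close to the sampling uncertainty, and we need no further strain control to support this conclusion.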